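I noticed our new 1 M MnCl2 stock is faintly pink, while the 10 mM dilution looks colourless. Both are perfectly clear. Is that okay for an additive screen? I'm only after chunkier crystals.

Yes, that's exactly how they should look. Manganese(II) absorbs visible light very weakly, so it is pale pink at 1 M and colourless at 10 mM. Go ahead and use it.

A final concentration of 2 to 10 mM in the drop is a sensible start. A 100 mM working stock added at a tenth of the drop volume gives 10 mM, whereas your 10 mM dilution would give 1 mM. Include a few drops without additive for comparison. Keep the stock in plain water, since manganese oxidizes and turns brown at alkaline pH, and watch for salt crystals if your condition contains phosphate or carbonate.

For chunkier crystals, it is also worth lowering the precipitant by 10 to 20% and microseeding with a dilution series, so that fewer crystals grow more slowly.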